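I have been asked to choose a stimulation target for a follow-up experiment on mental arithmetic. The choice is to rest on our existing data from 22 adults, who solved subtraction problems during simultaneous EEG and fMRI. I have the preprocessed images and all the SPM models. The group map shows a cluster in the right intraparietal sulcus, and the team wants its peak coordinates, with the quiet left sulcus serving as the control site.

Calling the left side a control assumes that it was tested, and I don't know that yet. EEG equipment, probably the cables, can darken functional images locally. By default, SPM keeps a voxel only if it exceeds 80% of the global mean in every volume, and the group model needs it in everyone. One person's dark patch could have us choosing responsive cortex as our control. A looser statistical threshold or averages from the existing contrasts would not recover it.

So coverage comes before coordinates. I will overlay the group mask and all 22 first-level masks on the anatomy and calculate the fraction of each sulcus included. Then I will inspect every mean functional image, comparing dark patches with mask holes and the cable route. If coverage and intensity are intact, no correction is needed.

If excluded cortex still has signal, I will work on the normalised, smoothed images:

1. Compute each participant's mean image, M.
2. Average these to get the grand mean, G.
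3. Calculate C = G / M voxelwise, guarding against near-zero denominators.
4. Multiply each of that participant's volumes by C.
5. Refit both model levels and confirm that the new masks cover the sulci.

Darkening shared by everyone will persist. If holes remain, I can lower the intensity threshold and supply an explicit brain mask.

Evidence for this rescaling is thin, so I will regress the activation estimates on regional attenuation, 1 − M / G. A relationship would suggest lingering artefact, while finding none in this sample would be only modest reassurance. Rescaling also multiplies noise along with signal, so I will compare temporal signal-to-noise ratios between sides before testing left against right with matched coverage.

Only then will I propose sites. If the left sulcus has no usable signal, I will report it as not assessable and explain that these data cannot justify it as a control.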